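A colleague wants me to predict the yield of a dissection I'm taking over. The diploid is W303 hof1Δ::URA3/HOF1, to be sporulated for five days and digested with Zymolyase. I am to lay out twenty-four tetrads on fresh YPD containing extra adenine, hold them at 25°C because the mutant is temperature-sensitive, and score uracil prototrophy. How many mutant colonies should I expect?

Segregation gives me forty-eight mutant spores, but turning spores into colonies relies on 25°C being permissive, and I'm treating that as a property of the allele alone. A permissive temperature really belongs to a strain on a particular medium. Change the medium and the limit may shift, sometimes to the disadvantage of the richer plate.

I couldn't deduce the direction, and the mechanism is unknown, but this combination is reported to be lethal, even with added adenine. I should expect up to forty-eight Ura-negative colonies, two per tetrad, and no mutants. It would be easy to misread that as proof that HOF1 is essential.

The useful fact is that W303 hof1Δ spores, although they die on YPD at 25°C, mostly grow on synthetic glucose medium. I'll propose plates made with 6.7 g yeast nitrogen base with ammonium sulfate, 20 g glucose and 20 g agar per litre, plus complete supplements, with uracil left in so that the sisters serve as controls. After perhaps four to seven days at 25°C, I would expect most of the forty-eight mutants to appear, as smaller colonies. I'll score, patch and grow them for freezing in synthetic media at that same temperature, so that no routine step puts them back on YPD.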